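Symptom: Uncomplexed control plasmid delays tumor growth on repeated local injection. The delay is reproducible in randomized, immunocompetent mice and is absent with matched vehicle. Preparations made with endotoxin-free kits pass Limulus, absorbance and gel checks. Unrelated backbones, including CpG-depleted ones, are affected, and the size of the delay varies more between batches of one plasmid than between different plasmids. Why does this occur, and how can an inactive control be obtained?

The likeliest cause is a bacterial immunostimulant that copurifies with the plasmid and escapes the Limulus assay. Variation between batches points to the preparation, and repeated injection can sustain enough local inflammation to slow growth. The contaminant's identity is uncertain. Candidates include lipoproteins, peptidoglycan, polysaccharides such as colanic acid, and sheared E. coli genomic DNA, which supplies CpG motifs and can pass absorbance and gel checks. Cytosolic sensing of the plasmid itself through cGAS and STING may contribute, but explains the batch dependence poorly.

Try Triton X-114 extraction first, since it removes hydrophobic contaminants and can leave the vector nearly inactive. Using endotoxin-free reagents, bring DNA to 0.8 mg/ml in TE with 0.3 M sodium acetate, pH 5.2. Add 0.03 volumes of TE-equilibrated detergent, vortex, chill on ice for 15 minutes and warm to 37°C for ten. Spin at 400 × g for two minutes at room temperature and keep the upper phase. After three extractions, precipitate with 0.7 volumes of isopropanol, wash with 70% ethanol and redissolve. Compare growth curves with vehicle, unextracted and extracted vector from one batch, since Limulus cannot show whether it worked.

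If activity remains, measure host DNA by chromosomal qPCR in strongly and weakly active batches, aiming for well below 1%, ideally near 0.1%. Treat an active batch with an ATP-dependent exonuclease that spares circular DNA, and compare it with mock-treated and fully DNase-digested portions in a mouse macrophage TNF assay. Loss of activity after exonuclease implicates linear host DNA. Activity surviving complete digestion indicates another contaminant, for which TLR2 and NOD reporters are useful. Loss only after complete digestion points to the plasmid itself.

When remaking stocks, use a CpG-depleted backbone, harvest by early stationary phase, lyse gently for no more than five minutes and avoid overloading columns. The fallback purification is two rounds of cesium chloride banding, followed by thorough ethidium removal and dialysis. Exonuclease treatment and repurification is simpler if host DNA is confirmed, while commercial material polished by hydrophobic interaction chromatography suits large studies.

Purify the therapeutic plasmid identically and make single lots for the whole study. Clean DNA may remain mildly stimulatory, so judge efficacy against empty vector or a matched frameshift control, and reduce the dose or frequency if a delay persists.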